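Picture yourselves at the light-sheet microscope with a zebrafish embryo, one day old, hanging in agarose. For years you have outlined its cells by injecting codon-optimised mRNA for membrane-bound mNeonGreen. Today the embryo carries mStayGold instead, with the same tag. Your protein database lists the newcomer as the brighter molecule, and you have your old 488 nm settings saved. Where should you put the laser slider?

Leave it where it was. In these embryos, mStayGold only equals mNeonGreen. StayGold-E138D needs roughly double the power, and mBaoJin needs an increase too. You are buying slower bleaching. Databases describe purified protein, and even a hedged estimate from them can leave you with half the light you need. These rules come from one confocal, so check yours. Co-inject membrane-tagged mScarlet3 mRNA and measure background-subtracted green over red at fixed settings. Divide the new protein's ratio by mNeonGreen's, then, staying below saturation, divide your old power by the answer.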